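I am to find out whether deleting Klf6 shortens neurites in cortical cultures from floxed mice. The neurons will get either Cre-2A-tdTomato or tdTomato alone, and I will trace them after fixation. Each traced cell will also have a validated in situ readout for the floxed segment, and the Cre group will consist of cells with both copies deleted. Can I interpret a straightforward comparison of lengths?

My first thought is whether sharing a transcript with the reporter could hide an effect. That happens when KLF6 is overexpressed upstream of T2A-mCherry in rat cortical neurons. The construct promotes less neurite growth than untagged KLF6, for reasons nobody knows, and an active gene can look inactive. A negative result from that kind of experiment needs an untagged retest.

But that measurement depends on how much activity the construct supplies. Mine depends on whether a piece of DNA is gone, and I will know that for each neuron I score. Excision is permanent, and an allele is either deleted or intact. Even if linked Cre were weaker, I would simply have fewer qualifying cells, each lacking the gene just as completely.

An arm with untagged Cre and a separate marker would therefore not change how I read those cells. I will use Cre-2A-tdTomato as planned, trace blind to group, and compare the confirmed knockout neurons with the reporter-only controls across independent cultures.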